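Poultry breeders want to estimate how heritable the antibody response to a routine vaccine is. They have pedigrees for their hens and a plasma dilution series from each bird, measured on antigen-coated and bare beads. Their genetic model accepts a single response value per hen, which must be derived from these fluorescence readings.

At reciprocal dilution d, background-corrected fluorescence is approximately S = H / (1 + (d/EC50)^slope), where H is the hen's plateau. Multiplying H by 100 multiplies every reading by 100 but leaves EC50 untouched. Inherited differences in height would therefore vanish from an EC50 trait.

Integrating S over log d gives an area proportional to H. So, if unscaled plots show widely varying plateaus, sum (S₁ + S₂)/2 × log(d₂/d₁) over successive dilution pairs, keeping the range identical between birds. The algebra cannot prove that height reflects antibody level, so validate this trait against an independent quantitative assay.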